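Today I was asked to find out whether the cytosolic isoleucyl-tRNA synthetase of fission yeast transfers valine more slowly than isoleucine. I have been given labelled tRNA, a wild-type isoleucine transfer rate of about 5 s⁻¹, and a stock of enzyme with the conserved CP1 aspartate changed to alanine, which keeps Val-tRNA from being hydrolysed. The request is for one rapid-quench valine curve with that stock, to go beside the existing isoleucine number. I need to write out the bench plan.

A transfer curve arises when enzyme already holding an adenylate passes the amino acid to limiting tRNA in a single round. Its rate depends on both the amino acid and the protein, and the requested comparison changes both. The editing site is far from the synthetic site, but this alanine can still slow synthesis severalfold. I could mistake that for discrimination against valine, so I need isoleucine and valine curves from the same mutant.

I also cannot assume 5 s⁻¹ when choosing times. Unchanged transfer in the *E. coli* mutant is no guarantee for mine, while slower transfer is established in only one bacterial orthologue. A slow steady-state assay would merely warn me, since product release can limit turnover. I have to measure transfer directly.

1. I will allow for anything from no change to fivefold slowing, which means 5 down to 1 s⁻¹ for isoleucine.
2. I will preform each adenylate on the mutant in separate reactions and mix it with limiting labelled tRNA.
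3. The wild-type half-life is 0.693/5, or about 140 ms. For each amino acid, I will take a blank, a pilot at three half-lives (420 ms) and an endpoint at about forty (5.5 s).
4. After subtracting the blank, I will divide pilot by endpoint to get f. About 0.88 would mean the wild-type pace, and 0.5 would mean a third of it.
5. I will estimate k = −ln(1 − f)/(0.42 s) and place points at 0.25, 0.5, 1, 2 and 4 times 0.693/k.
6. I will fit y = y₀ + A(1 − exp(−kt)), extending the endpoint if product is still rising.
7. I will double the enzyme and confirm that k holds, which excludes rate-limiting binding.

The mutant's isoleucine rate divided by its valine rate answers the question I was given. Comparing the two proteins with isoleucine, under matched conditions, tells me separately what the mutation did.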